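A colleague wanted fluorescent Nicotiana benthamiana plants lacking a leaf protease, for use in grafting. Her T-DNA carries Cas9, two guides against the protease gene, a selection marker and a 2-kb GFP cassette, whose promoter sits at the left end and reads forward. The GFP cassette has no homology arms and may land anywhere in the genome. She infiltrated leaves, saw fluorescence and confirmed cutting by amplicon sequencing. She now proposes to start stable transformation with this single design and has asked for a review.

The design is ready to use. Trying only one promoter placement is a concern when a promoter is added outside a donor's homology arm to encourage homology-directed repair. In that setting, a left-end promoter may do nothing while a right-end one reading backward helps, so both should be compared. Here the cassette has no arms and needs no particular destination. It enters by ordinary T-DNA integration, while the protease mutations arise separately through end joining. Its promoter only has to express GFP, and upstream, reading forward, is the correct place for that.

She should follow the normal workflow.

1. Sequence the finished plasmid and confirm that the guides cover every intended copy of the protease gene, since this species often has two close homologs.

2. Transform leaf explants and regenerate under selection. Include untransformed explants with and without the selective agent to check both selection and tissue health.

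3. Keep shoots from separate explants so that the lines are independent. If a fraction p is expected to be both fluorescent and suitably edited, ln(0.05)/ln(1−p) shoots give a 95% chance of at least one. A planning assumption of 20% means 14 shoots, and she should grow more to obtain several lines.

4. Screen rooted plants for even fluorescence, because expression varies with insertion site and copy number. Sequence the guide targets and retain plants with frameshifts or disruptive deletions.

5. Self those plants and favor families in which fluorescence segregates about three to one, as expected for a single insertion locus. Genotype the progeny again, since Cas9 remains present and the parents may be chimeric.

6. Choose at least two independent lines with all intended alleles disrupted, and confirm that fluorescence persists in the tissues to be grafted.

A second construct with the promoter at the other end would add nothing to this project.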